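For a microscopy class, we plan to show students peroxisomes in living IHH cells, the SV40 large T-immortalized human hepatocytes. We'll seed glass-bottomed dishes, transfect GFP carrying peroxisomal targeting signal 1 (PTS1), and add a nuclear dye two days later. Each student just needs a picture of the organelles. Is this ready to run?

A targeted label shows an organelle only if the cell can carry it inside, so it matters which route yours takes. IHH cells lack PEX7, the receptor for the other signal, PTS2. That strands PTS2 proteins in the cytosol and depresses phytanic acid α-oxidation and plasmalogens, which is why people turn to HepG2 for the former and control fibroblasts for the latter.

To spoil your class, however, the defect would need a label that depends on PEX7. Yours is recognised by PEX5, and that route works in these cells. You aren't asking the students to measure any metabolism either. Seed and transfect as planned, and have them look for small green spots throughout the cytoplasm.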